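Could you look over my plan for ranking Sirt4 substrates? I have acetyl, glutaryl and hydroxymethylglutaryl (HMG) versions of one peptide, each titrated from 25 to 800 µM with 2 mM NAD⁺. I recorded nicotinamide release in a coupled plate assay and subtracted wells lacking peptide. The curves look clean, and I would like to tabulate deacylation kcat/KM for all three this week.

Calibrate each substrate against actual product before ranking them. HMG peptide makes Sirt4 hydrolyze extra NAD⁺ without being deacylated, so its efficiency could be inflated roughly 2.5-fold, enough to reorder close competitors. Even a good substrate can do this, and your blank wells lack the peptide that causes it.

1. For each substrate, measure nicotinamide and peptide conversion under identical conditions over one interval.
2. Stop initial and final samples with an equal volume of 0.5% trifluoroacetic acid. Quantify both peptide forms by LC-MS against standards, checking that loss equals gain.
3. Calculate f = deacylated peptide / blank-corrected nicotinamide.
4. Repeat at several times and substrate concentrations. If f holds steady, multiply kcat and kcat/KM by it. Otherwise, fit directly measured product rates.

Expect f near 1 for acetyl, and inspect standards and recovery if it is low. For HMG, about 0.4 is a thinly supported placeholder until your measurement is ready. Glutaryl needs its own value. Before comparing with published constants, check whether those were corrected.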